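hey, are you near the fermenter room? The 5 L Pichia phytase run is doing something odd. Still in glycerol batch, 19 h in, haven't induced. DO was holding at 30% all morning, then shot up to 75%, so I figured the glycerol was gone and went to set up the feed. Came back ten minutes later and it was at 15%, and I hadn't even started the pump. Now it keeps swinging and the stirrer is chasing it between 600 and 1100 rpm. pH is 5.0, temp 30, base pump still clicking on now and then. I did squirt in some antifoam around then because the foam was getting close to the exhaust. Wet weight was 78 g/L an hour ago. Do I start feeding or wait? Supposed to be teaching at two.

Wait for now. Most likely the antifoam disturbed oxygen transfer and set the stirrer loop hunting. Continued base demand suggests there's glycerol left, and 78 g/L is below the usual 90 to 150 for a finished 4% batch.

Fix the stirrer at about 1000 rpm for ten minutes, and check that foam hasn't wetted the exhaust filter. If DO settles and base keeps going, restore the cascade with an 800 rpm minimum. If DO still jumps around, check the airflow and probe.

If DO stays high and base stops, feed for a minute. A sharp DO drop confirms exhaustion, so start 50% glycerol with PTM1 at about 18 mL/h per litre.

Still unclear by two? Leave the cascade on and the feed off. An hour or two of starvation won't hurt much.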